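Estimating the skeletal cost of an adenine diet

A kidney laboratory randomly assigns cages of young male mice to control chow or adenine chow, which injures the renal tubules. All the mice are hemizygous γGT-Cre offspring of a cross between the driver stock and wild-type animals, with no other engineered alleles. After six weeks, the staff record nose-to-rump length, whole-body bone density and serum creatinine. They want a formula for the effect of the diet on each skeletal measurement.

Begin with what produces a cage's average measurement:

Y = m + D × x + S + e.

Here m is the control mean, D is the diet effect, x is 1 for adenine and 0 otherwise, S is any contribution from gene deletion in the spine, and e is random variation.

S matters when γGT-Cre conditional knockouts are compared with controls. The driver can excise a floxed gene in the spine while sparing long bone, so vertebral defects could be mistaken for renal effects. These mice have no floxed gene to excise. S is therefore zero, and the transgene itself is common to both groups.

Randomization gives e the same expectation under each diet. Subtracting the group means cancels m and leaves the ordinary estimator:

Estimated D = adenine mean − control mean.

Its standard error is √(s1²/n1 + s0²/n0), where each s is the standard deviation of cage means and each n counts cages. Use a Welch confidence interval for each outcome. The result is the diet's total effect, including any effect through appetite.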